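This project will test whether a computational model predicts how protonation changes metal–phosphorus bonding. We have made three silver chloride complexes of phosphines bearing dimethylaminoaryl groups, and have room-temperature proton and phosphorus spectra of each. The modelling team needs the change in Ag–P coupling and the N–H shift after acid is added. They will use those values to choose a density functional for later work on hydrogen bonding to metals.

A spectrum of an acidified silver phosphine describes whichever species the acid's anion favors. With triflic acid, AgCl can precipitate even at −70 °C, leaving a phosphonium salt, so we would be calibrating against a compound containing no metal. HBF₄ probably carries the same risk, though it is untested, and acetic acid is likely too weak. We will use HCl, whose chloride apparently keeps silver bound in a soluble ammonium dichloroargentate zwitterion.

1. Dissolve about 10 mg of each complex in CD₂Cl₂ and collect reference spectra at −70 °C.
2. In a dry ice bath, add one equivalent of 4 M HCl in dioxane, or 0.25 µL per µmol. A little concentrated aqueous HCl also serves, and rigorous drying is unnecessary.
3. Transfer cold and acquire at −70 °C, allowing for leftover starting complex.
4. If the new phosphorus signal is shapeless, warm to −60 and then −50 °C to resolve its doublet. Go no higher, because decomposition may follow.
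5. Look for an N–H near 10 ppm and N-methyl protons about 1 ppm downfield of the reference. Confirm protonation by ¹H–¹⁵N HSQC.
6. Measure Ag–P coupling with proton decoupling on. Expect it to fall by roughly a quarter, with phosphorus moving upfield. Phosphonium P–H coupling is deceptively similar, around 480 Hz, but collapses on decoupling. Exclude any species giving that singlet and a proton doublet near 6.6 ppm.
7. If the probe permits, step the ¹⁰⁹Ag decoupling frequency while observing phosphorus, and compare the silver shift with calculation.

The modellers should calculate the dichloride, since this preparation does not supply the simple AgCl cation. They should include both N–H···Ag and N–H···Cl conformers, because a downfield proton cannot decide between them. The approach rests on one ligand and computed NMR parameters, so we will establish shifts and stable temperatures separately for each complex.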